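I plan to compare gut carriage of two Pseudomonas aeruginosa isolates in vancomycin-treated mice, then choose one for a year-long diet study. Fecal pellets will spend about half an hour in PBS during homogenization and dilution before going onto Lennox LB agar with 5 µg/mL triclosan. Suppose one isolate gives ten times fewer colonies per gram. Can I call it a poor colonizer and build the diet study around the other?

Calling that isolate a poor colonizer could mistake a plating loss for biology. Although P. aeruginosa is intrinsically triclosan-resistant, about 30 minutes in PBS makes it form fewer colonies on LB-triclosan agar, for unknown reasons. Cultures lose roughly a quarter to four-fifths of their count, depending on strain. Limited evidence suggests that the loss in feces can exceed tenfold for one strain and be undetectable for another, which could explain your entire gap.

Count on Vogel–Bonner minimal (VBM) agar without triclosan, which works for feces from vancomycin-treated mice. Homogenize 10–100 mg of feces in 1 mL PBS, spin for 30 seconds at 1,100 × g, dilute the supernatant serially in PBS and plate. Process feces from uninoculated, vancomycin-treated mice alongside to confirm that VBM suppresses your background organisms. Handling in LB prevents the loss in pure cultures, but that benefit isn't established for feces.

If the gap persists on VBM and the background plates are clear, treat it as a carriage difference. Choose your isolate from those counts.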